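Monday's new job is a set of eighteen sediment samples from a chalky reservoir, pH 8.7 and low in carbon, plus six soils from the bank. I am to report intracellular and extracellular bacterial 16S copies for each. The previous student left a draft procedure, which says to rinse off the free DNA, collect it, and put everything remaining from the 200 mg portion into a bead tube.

That last step worries me. Particles can forfeit more DNA than their attached cells bring, even within the kit's limit, possibly through adsorption or shielding. Soil often gains from keeping them, but recovery from sediment like mine can sink below 1%.

For sediment, I'll begin with three washes in 0.12 M sodium phosphate, pH 8, adding 50 mg of acid-washed polyvinylpolypyrrolidone to the first. I'll clear each at 500×g for 10 minutes, then spin the pooled liquid at 10,000×g for 30 minutes, all at 4 °C. The supernatant supplies extracellular DNA, and only the pellet gets beaten. Soil will provisionally keep its solids.

Experience varies between labs, so first I'll spike replicates of both materials with distinguishable gram-positive cells, gram-negative cells and free DNA, about 10^7 copies each. After 15 minutes, I'll prepare pellet, solids and combined extracts using matched buffers. Wherever digital PCR puts the combination below the pellet, I'll lyse them apart. I'll also check inhibition, crossover and native 16S yields and profiles, since resident cells probably cling harder.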